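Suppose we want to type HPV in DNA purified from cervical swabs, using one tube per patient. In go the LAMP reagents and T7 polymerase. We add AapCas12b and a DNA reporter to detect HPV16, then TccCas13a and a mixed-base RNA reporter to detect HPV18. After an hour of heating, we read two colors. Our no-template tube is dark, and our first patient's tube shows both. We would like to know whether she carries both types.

We cannot tell yet. A guide determines what switches an enzyme on, but it does not determine which reporters get cut afterward. AapCas12b, switched on by HPV16, can attack our RNA reporter too. And that reassuring dark tube? Its Cas12b was never switched on.

So here is the control to remember. Give the complete mixture plenty of synthetic HPV16 target and nothing else, and compare the HPV18 color with the blank. You must try this yourselves, because the pair has behaved well in some hands and interfered in others. If that color stays at baseline, keep TccCas13a.

If it rises, and still does so with Cas13a left out, take advantage of the RNA that AapCas12b spares, poly(U). Let HheCas13a report HPV18 on poly(U), while AapCas12b reports HPV16 on poly(T) DNA. Screen primers and guides first, since a usable one-pot HheCas13a signal is not guaranteed. TccCas13a can then handle only the internal control, with HPV16 itself accepted as proof of a valid swab. Before typing anyone, repeat the HPV16-only tube and see that HPV18 stays dark.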